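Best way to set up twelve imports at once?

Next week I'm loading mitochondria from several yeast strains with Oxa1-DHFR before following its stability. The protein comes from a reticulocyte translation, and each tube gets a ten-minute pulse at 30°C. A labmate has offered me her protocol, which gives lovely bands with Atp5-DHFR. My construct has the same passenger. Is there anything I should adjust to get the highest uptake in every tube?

See whether her protocol includes an ammonium sulfate cut and resuspension in 8 M urea. If so, drop both. Sharing a passenger doesn't make the constructs equivalent. The weak Atp5 presequence benefits from that treatment, whereas the strong Oxa1 presequence can lose its whole advantage. Oxa1 recruits TOMM34 from the lysate to stay soluble and reach the mitochondria, and denaturing it probably removes that assistance.

Also avoid a diluted precursor master mix, which can aggregate within ten minutes at 30°C. Instead, set out tubes containing 50 µg of mitochondria, import buffer, 2 mM ATP and 2 mM NADH, and warm them for ten minutes. Start them at staggered intervals by mixing in untouched lysate. Quench in the same order with nine volumes of ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

Beforehand, titrate lysate and mitochondria to find the plateau. As few constructs have been examined, also try half a translation her way and half untreated. Compare absolute mature signal after proteinase K, subtracting a no-potential control, and keep the stronger preparation.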